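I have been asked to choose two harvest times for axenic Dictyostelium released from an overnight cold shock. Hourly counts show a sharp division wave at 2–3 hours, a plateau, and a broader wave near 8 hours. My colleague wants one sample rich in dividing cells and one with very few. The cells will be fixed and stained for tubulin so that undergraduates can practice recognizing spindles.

Is there any reason to avoid the first wave? There would be if I were deriving M/S genes from RNA. Transcripts peak before visible division, and the first cycle after chilling poorly reproduces the normal expression program, so I would contrast 5–7 hours against 3 hours. But these samples are for looking at spindles. A spindle is present during mitosis itself, and nobody will infer anything about expression. The sharpest wave simply supplies the most examples. I will fix cells as counts start climbing, around 2 hours, and again on the plateau.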